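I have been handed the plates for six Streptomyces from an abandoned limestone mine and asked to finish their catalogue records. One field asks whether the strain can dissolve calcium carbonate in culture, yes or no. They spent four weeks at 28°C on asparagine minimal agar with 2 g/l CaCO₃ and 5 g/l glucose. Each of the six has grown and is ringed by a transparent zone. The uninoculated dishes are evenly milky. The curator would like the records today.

Does the sugar in this recipe affect my answer? It would if I had to interpret a colony without a halo. With Streptomyces from such carbon-poor places, glucose can prevent clearing on a minimal base, although it favours clearing on dilute nutrient agar. Before writing a negative, I would need to see that strain on minimal carbonate agar with the glucose left out.

But all six have halos. Sugar has concealed none of them, and a result on another medium could not turn any yes into a no. The milky blanks tell me that the clearing depends on the cultures. Nobody has asked me to rank the strains or find their best conditions, so I need no more plates.

I will enter yes for each and record growth, temperature, incubation time and the medium, including its glucose and nitrogen source. The field concerns ability in culture, so I will say nothing about what they do to the mine walls. The curator can have the records this afternoon.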